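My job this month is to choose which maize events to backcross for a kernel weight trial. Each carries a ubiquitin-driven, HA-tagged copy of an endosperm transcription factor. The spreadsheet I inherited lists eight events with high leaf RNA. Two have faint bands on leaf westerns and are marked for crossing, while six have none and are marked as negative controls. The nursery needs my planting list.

The whole trial depends on those labels, and they come from an organ where this factor does not normally work. Leaves may send it to the proteasome while endosperm lets it accumulate. If so, my supposed negatives could be full of protein in the kernel, hiding a real effect on weight.

All eight therefore go on the list, with nontransgenic segregants as the controls. I will find when the native transcript peaks after pollination and harvest endosperm then. I cannot assume that maize follows a pattern with so little evidence behind it, so a preliminary blot will compare endosperm and leaf, alongside their nontransgenic counterparts and a transfected protoplast control. Afterwards I will score every event in the informative tissue at the same age.

I can also probe the six blanks directly. Their leaf protoplasts will get 50 µM MG132 or just DMSO, with extractions at zero, two and four hours. Signal requiring the inhibitor would implicate degradation.

Only then will I narrow the crosses, checking separately that the tagged factor rescues the mutant.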